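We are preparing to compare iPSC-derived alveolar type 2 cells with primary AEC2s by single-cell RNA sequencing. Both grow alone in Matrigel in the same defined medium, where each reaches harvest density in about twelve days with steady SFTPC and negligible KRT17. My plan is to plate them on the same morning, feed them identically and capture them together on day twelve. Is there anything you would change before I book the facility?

Shared conditions give a fair comparison only if both populations keep their identity in them. That fails when primary cells require MRC5 fibroblasts, which quickly lower SFTPC in iPSC-derived AEC2s and send some into a KRT17-positive transitional state.

Your populations both grow alone with stable markers, so that cause is absent. They also reach harvest density together, leaving no reason to stagger plating.

Go ahead as planned. Seed both on the same morning, feed them from the same medium batch, confirm similar confluence on day twelve, and capture live cells side by side.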